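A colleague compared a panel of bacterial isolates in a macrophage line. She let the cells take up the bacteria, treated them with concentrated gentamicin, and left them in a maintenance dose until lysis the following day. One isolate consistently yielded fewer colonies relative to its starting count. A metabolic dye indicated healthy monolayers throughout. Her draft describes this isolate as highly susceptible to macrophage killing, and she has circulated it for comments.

The claim needs another measurement. This isolate might be leaving the cells alive and dying in the maintenance dose. The dye cannot exclude that, because a well-wide average hides individual cells that expel bacteria as they die. Modest losses also compound: losing a tenth every two hours leaves under a third after a day.

I would repeat the assay with several harvests. Two hours ahead of each, she should rinse at least twice, plate the last rinse as a carryover control, and withdraw the antibiotic. At harvest she should plate all the medium (S), then the lysed cells (L). With starting count L0, her table should give L/L0, S/(S+L) and (S+L)/L0, ranked on the first.

Growth in the medium would masquerade as release, and turbidity can miss its beginning. For each isolate, she should plate macrophage-free supernatant at intervals and cut the drug-free period if numbers climb within it.

If release is low throughout, clearance is a reasonable reading. If it is high, the claim should go, even if adding S leaves the isolate last, since earlier escapees remain uncounted.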